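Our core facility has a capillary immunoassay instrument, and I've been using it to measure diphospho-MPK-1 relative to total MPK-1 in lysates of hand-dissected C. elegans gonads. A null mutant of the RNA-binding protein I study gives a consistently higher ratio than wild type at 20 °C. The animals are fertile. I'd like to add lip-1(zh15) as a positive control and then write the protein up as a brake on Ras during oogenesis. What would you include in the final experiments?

The experiments your claim depends on are two crosses and a map of the extra phosphorylation. A lysate averages over regions where the signal means different things. Activation arriving too soon, in early pachytene, is the explanation given for Ras-driven small oocytes. Activation in the loop need not mean more output at all: rskn-1 mutants have it, although the mutation suppresses activated Ras and enhances partial loss of mpk-1. Your ratio cannot separate these cases.

1. Put your null into a weak mpk-1 strain and an activated let-60 strain, and measure oocytes alongside the parents and wild type. Removing a brake should bring the large mpk-1 oocytes toward normal and worsen the small let-60 ones. If both go the other way, your protein promotes this output, whatever the instrument reads.

2. Grow the whole set at 25 °C as well as 20 °C. Nulls are not exempt from temperature effects.

3. Keep some gonads intact. Give each genotype a different marker antibody, combine them for dpMPK-1 staining, mount them together and set exposure on wild type. Measure early pachytene, midpachytene, loop and proximal oocytes individually.

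4. Read that map beside the single mutant's oocyte size. Normal oocytes with a surplus only in the loop do not support your title claim. If your protein is an ERK substrate, be prepared for Ras suppression, since it could serve as both effector and feedback regulator. This remains a hypothesis even for RSKN-1, whose interactions rest on one deletion.

5. Assay phosphorylation of a downstream substrate such as HTP-1, and check for pachytene nuclei proximal to the loop, a sign consistent with weakened signaling.

Use activated let-60 as your reference for increased signaling. Whether zh15 raises, lowers or preserves germline dpMPK-1 is an unresolved disagreement among labs. It can even show lower bulk phospho-MPK-1 alongside extra MPK-1-dependent apoptosis after DNA damage. If you keep it, examine your region and phenotype of interest and see how weak mpk-1 modifies any defect.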